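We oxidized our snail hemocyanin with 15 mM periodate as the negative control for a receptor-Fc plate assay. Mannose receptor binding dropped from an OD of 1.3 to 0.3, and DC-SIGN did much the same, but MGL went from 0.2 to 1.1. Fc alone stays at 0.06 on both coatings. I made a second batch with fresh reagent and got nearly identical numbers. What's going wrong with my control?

Most likely the oxidation worked, but also exposed binding sites for MGL. Periodate attacks adjacent hydroxyls, so it destroys the terminal mannose and fucose your other receptors use but spares 3-substituted galactose and GalNAc. On galactose-containing hemocyanins, weak MGL binding can rise, possibly because damaging outer sugars uncovers inner ones, though that mechanism is unproven. The other candidate is leftover aldehydes capturing the MGL reagent, although the flat Fc control and the drop with both other receptors argue against general stickiness.

To distinguish them, test MGL on both coatings with 10 mM EDTA, with 50 mM GalNAc, and with 50 mM mannose as a comparison. Inhibition by EDTA and GalNAc, but not mannose, means binding goes through MGL's sugar-binding site. Binding that survives points to aldehydes or aggregated protein.

On the same plate, include oxidized material reduced with fresh 50 mM sodium borohydride in PBS for 30 minutes, then desalted and spun. If that removes the signal, make reduction routine. Also include a mock treated without periodate, since acidic buffer alone can dissociate hemocyanin and uncover sites.

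If binding persists after reduction, another batch won't help. PNGase F may not either, since it leaves O-glycans and N-glycans with core α1-3 fucose. Keep the periodate control for mannose receptor and DC-SIGN, reporting it as a partial modification of the glycans, and use GalNAc competition and EDTA as your MGL negatives. Those will also show whether the native signal of 0.2 is weak but real binding.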